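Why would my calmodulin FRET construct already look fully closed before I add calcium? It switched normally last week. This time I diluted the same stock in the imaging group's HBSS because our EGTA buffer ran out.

The HBSS is almost certainly responsible. The standard formulation contains about 1.3 mM calcium, plenty to saturate calmodulin, and even calcium-free HBSS can carry enough trace calcium to close it without a chelator.

- To check, add 3 to 5 mM EGTA from a pH 8 stock. The ratio should return toward last week's baseline. Include 20 mM HEPES, since chelation releases protons and HBSS buffers poorly.
- For the next run, use 30 mM MOPS, 100 mM KCl and 1 mM EGTA at pH 7.2, then add 2 mM calcium chloride to close it.
- If you have no EGTA, 5 mM EDTA works for the check, though it also binds magnesium.

If chelation does nothing, check the pH and try a fresh aliquot.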